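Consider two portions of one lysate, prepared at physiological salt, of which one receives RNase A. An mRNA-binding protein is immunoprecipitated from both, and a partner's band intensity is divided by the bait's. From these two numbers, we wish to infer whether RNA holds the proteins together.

Write the undigested signal as P + A + S, representing protein-mediated links, accessible RNA bridges and shielded RNA bridges. Ideally, digestion removes A, leaving retention R = (P + S)/(P + A + S). Thus R near one cannot distinguish P from S, which can survive 100 µg/mL RNase A at 150 mM NaCl. Salt apparently converts S into A, although this mechanism is inferred. Therefore, also digest at 450 and 600 mM. Because salt can itself disrupt binding, each concentration needs its own undigested denominator. Falling R then indicates shielded bridges.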